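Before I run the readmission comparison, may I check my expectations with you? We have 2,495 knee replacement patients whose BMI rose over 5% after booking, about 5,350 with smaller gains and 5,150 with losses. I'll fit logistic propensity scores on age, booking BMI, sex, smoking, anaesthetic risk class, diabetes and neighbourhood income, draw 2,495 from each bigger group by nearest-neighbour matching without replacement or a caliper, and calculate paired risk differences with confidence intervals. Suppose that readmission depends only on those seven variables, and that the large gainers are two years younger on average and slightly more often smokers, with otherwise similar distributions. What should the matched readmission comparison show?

If readmission depends only on those seven variables, groups balanced on them should have the same risk, so the question is whether your matching will deliver that balance. With no caliper, every large gainer gets a partner however distant, and without replacement the good partners can run out. That would need a range of scores where large gainers outnumber the available controls.

Here you have about two candidates per patient in each pool. Two years is roughly 0.2 standard deviations of age in a typical knee replacement population, and the smoking difference is slight, so the scores should overlap heavily. Any shortage would affect a few pairs in the extreme tail, too few to move an average over 2,495. I'd expect standardised differences comfortably below 0.1.

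For precision, if readmission runs at around 5%, each 95% interval would extend roughly 1.2 percentage points either way. Both risk differences, against smaller gains and against losses, should be close to zero, with each interval covering zero about 95% of the time.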